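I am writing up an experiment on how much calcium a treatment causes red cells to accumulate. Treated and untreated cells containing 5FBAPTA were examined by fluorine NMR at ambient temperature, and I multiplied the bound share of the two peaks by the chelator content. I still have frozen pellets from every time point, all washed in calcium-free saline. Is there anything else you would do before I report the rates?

I would thaw those pellets and measure them at 37 °C, because your rates are probably too small. A cool red cell spectrum hides a pool of chelator that seems to be bound to both calcium and protein. Since this pool belongs on the bound side, it does not cancel out of your ratio. Expect it to hold something like a third of the chelated calcium.

Your washing and freezing have already prepared suitable lysates. Ensure the hemoglobin is CO-treated, acquire relaxed spectra, and look for a wide hump at 7–7.5 ppm before correcting the baseline. Add its area to the 5.8 ppm area, then divide by the sum of all three peaks. Multiply by total chelator per liter of cells, calibrated with a spike of 5FBAPTA potassium salt. The rise from time zero, divided by elapsed time, gives each group's net rate.

Please do not simply scale up the old numbers, as that one-third figure is rough and the assignment indirect. Check instead that the three areas together recover the chelator you loaded.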